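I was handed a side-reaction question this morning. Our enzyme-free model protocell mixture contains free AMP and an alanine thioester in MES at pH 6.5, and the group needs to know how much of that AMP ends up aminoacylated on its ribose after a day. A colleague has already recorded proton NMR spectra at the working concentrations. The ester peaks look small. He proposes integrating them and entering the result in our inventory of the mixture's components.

These peaks arise when the ribose diol takes an aminoacyl group from the thioester, shifting the H1′ signal. I would expect them to be small with AMP. Its phosphate monoester suppresses the reaction, probably by making the hydroxyls harder to deprotonate.

Would that make the number misleading? It would if AMP were standing in for the end of an RNA. That residue has a singly charged diester and behaves more like adenosine, so I would need the plain nucleoside to avoid an underestimate. But our question concerns free AMP itself. Its low reactivity belongs in the answer, and substituting adenosine would exaggerate the loss.

I will therefore do as he suggests. I will sum the H1′ areas for the 2′-, 3′- and bis-esters and divide by the total for every AMP-derived species. Multiplying by the starting AMP concentration gives the inventory entry.

Other groups' experience of this chemistry is mixed, so I will check the value on a fresh mixture. I will also label it clearly as applying to free AMP.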